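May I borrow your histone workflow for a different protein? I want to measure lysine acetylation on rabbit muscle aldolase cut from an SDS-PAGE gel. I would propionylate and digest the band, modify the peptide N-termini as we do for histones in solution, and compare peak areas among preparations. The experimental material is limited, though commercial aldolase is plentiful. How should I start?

Start with an expendable gel digest of the commercial aldolase. For propionylated histones extracted from gels, the solution recipe of 1% phenyl isocyanate (PIC) for 60 minutes leaves appreciable peptide unlabeled and so weakens the quantified peaks. There, 5% for 90 minutes gives fuller, though not always complete, labeling. Aldolase lies outside that experience, which is a reason to check.

Extract the practice digest with 50% and then neat acetonitrile, keeping it free of formic acid. Take it below 3 µl, restore it to 9 µl with water, and buffer to pH 8.5 with 1 µl of 1 M triethylammonium bicarbonate. Under a fume hood, add 3 µl of newly made 5% PIC in acetonitrile. After 90 minutes at 37 °C, add 8 µl of 1% trifluoroacetic acid and desalt.

Search with variable N-terminal PIC (+119.0371 Da), and compare labeled with unlabeled areas for several abundant peptides. Substantial unlabeled signal calls for checking the pH and the reagent's freshness. Commit your limited samples once the practice digest shows little of it.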